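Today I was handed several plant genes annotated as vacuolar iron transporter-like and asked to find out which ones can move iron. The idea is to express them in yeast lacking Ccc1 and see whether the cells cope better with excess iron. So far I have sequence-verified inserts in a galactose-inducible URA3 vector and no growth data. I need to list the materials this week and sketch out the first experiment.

My most consequential choice is the yeast background. Taking Δccc1 from the BY4741 collection would be quickest, but a VTL capable of rescuing in DY150 can look inactive there, and screening further colonies would never alert me. I will therefore request DY150 Δccc1 and its parent today. Failing that, I can delete CCC1 in another W303 strain and validate it.

I need empty vector in both strains, and Arabidopsis VIT1 in the mutant. I would also like an established, rescuing VTL to show that I can see modest effects. I will spot a fivefold series on uracil-free galactose plates containing either no added iron or 5 mM FeSO4, adjusting the dose if the controls separate badly. My benchmark is the mutant with empty vector, because real rescue may be incomplete.

The case for DY150 rests on little evidence, and I could check it by running both backgrounds together. If I do use BY4741 while waiting, every negative stays marked as undecided until I have repeated it in DY150.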